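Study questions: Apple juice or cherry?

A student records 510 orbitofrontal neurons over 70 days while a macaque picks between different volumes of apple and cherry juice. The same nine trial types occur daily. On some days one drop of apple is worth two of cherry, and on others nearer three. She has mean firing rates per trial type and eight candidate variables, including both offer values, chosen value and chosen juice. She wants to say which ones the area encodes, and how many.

Such data build up a few cells at a time, each reflecting that day's preferences, so even neurons encoding one variable differ.

**1. How can she match variables to neurons?**

She pools days with similar preferences, centres and unit-scales responses and candidates, mirrors responses, and verifies clustering against category-free simulations. Spherical k-means gives U across cluster counts, and each subset's nearest signed variables give V. Adjusted mutual information is (MI − E[MI]) / (max(H(U), H(V)) − E[MI]), using mutual information MI, its chance expectation and entropies H.

**2. If the score peaks at two variables, are only two encoded?**

Not necessarily, because the peak is conservative. Chosen value correlates with the offer values, and daily jitter broadens their clusters until they may merge. Chance correction also disfavours extra variables. Around four would be plausible, though evidence for that ratio is slim.

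**3. How should she reach her answer?**

She settles how many by regression, continuing while each addition explains at least another 5% of responses. She settles which by the best match at that size, then tests recovery on realistically simulated neurons.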